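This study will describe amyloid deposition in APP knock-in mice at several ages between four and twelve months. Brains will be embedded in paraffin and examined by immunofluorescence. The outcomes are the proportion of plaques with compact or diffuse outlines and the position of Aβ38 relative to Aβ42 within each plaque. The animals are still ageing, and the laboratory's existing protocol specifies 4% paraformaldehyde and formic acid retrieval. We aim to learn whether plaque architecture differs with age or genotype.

The fixative must change before any brains are collected. In these mice, paraformaldehyde (PFA) followed by formic acid can make plaques appear diffuse and leave Aβ38 hazy or invisible, distorting both outcomes. Human plaques tolerate similar handling, but that does not validate it for mice. Bouin's fluid gives solid plaques and will be our primary fixative.

1. We will mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid will be kept wet because it is explosive when dry.
2. After PBS perfusion, brains will immediately be immersed for one day, starting with twenty tissue volumes at room temperature.
3. In a few animals of each genotype, one hemisphere will instead go into PFA as a paired control.
4. Tissue will pass through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, for one hour each, before embedding and cutting at 6 µm.
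5. Dewaxed sections will receive 98% formic acid for four minutes. Citrate autoclaving will not be substituted, since it can reveal Aβ42 poorly and leave the haze in place.
6. We will stain for N-terminal Aβ and double-label Aβ38 and Aβ42. Aβ42 changes little with fixative, so it cannot vouch for preservation on its own.
7. Adjacent sections will receive thioflavin S without formic acid to check dense cores.
8. Plaque edges and Aβ38 signal will be compared between paired hemispheres under identical imaging settings.

Age and genotype comparisons will use Bouin's-fixed tissue, summarised per animal. Features that change with fixative will not be attributed to either factor.

The evidence for this choice is qualitative, covers only NL-F and NL-G-F mice, and leaves the mechanism unproven. We will therefore examine the paired hemispheres before collecting the remaining animals. Separate tissue will be reserved for nucleic acid work, which acidic fixatives compromise.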